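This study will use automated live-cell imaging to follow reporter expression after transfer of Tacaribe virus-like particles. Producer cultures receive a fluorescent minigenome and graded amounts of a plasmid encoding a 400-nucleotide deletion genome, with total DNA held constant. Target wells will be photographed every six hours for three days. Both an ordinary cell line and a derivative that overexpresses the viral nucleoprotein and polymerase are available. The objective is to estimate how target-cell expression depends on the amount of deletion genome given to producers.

Most analysts would start with the overexpressing line, because bright cells are easier to segment. However, plentiful nucleoprotein and polymerase could flatten the dose response despite reduced minigenome packaging, probably by removing competition for those proteins. The primary analysis will therefore use the ordinary line, without transfection.

Every supernatant will go onto both lines. The endpoint will be background-corrected fluorescence per well at 72 hours, divided by the zero-dose value for the same line. Ratios that decline in ordinary cells while staying near one in the derivative will be interpreted as carryover masked by helper proteins.

This analysis requires the ordinary line's zero-dose signal to exceed clearly that from producers lacking polymerase, and to decrease with dilution. Failing that, we will use a brighter reporter before trying titrated helpers and retesting dilution.

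Evidence for masking does not extend across expression levels or times, so we will compare the lines throughout the recording. We will also quantify both RNAs in particles, but will not claim continued competition in targets without matching minigenome input.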